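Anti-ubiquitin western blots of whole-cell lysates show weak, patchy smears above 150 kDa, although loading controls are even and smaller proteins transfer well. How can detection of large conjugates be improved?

Incomplete transfer is the likeliest cause. Run a 3 to 8% Tris-acetate gel and wet transfer to 0.45 µm PVDF overnight at 30 V and 4 °C, with 10% methanol and 0.02 to 0.05% SDS to help large proteins leave the gel. Roll out bubbles and replace flattened sponges, since patchiness suggests poor contact.

To check, Coomassie stain the gel afterwards and Ponceau stain the membrane. Include lysate from cells given 10 µM MG132 for four hours as a positive control.

If large proteins transfer but the smear stays weak, suspect deubiquitination or poor extraction. Lyse in hot 1 to 2% SDS with 20 mM fresh N-ethylmaleimide, and sonicate before clearing so conjugates aren't lost in the pellet. If even the control remains faint, try fresh antibody, such as P4D1.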